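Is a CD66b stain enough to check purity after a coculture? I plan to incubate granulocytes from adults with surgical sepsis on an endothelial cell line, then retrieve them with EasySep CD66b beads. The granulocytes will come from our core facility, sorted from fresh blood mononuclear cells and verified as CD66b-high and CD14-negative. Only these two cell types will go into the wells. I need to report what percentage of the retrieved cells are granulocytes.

Yes, it is enough here. CD66b purity overstates granulocyte content when these beads are used directly on fresh blood mononuclear cells from adults with surgical sepsis, because they also collect CD14⁺ monocytic cells that stain dimly for CD66b. That requires monocytic cells in the starting material. Your core facility will already have excluded them, leaving the beads to separate granulocytes from endothelial cells. Run your usual viability and CD66b stain, and report the CD66b⁺ percentage of live single cells as granulocyte purity.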